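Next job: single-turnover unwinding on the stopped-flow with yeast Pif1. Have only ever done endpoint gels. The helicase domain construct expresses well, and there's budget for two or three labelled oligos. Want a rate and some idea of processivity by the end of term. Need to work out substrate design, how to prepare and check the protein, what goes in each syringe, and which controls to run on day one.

I'd use a fluorescence dequenching assay, with Pif1 prebound to forks of two lengths.

1. Order one 40-mer displaced strand with a 5′ Cy3, and two tracking strands with 3′ quenchers that pair with its first 16 or 28 bases. Give both a 5′ tail of about 15 thymidines, since Pif1 moves 5′ to 3′. Avoid G runs, and anneal with 20% excess quencher strand.
2. Purify by affinity, heparin and gel filtration. Check that A260/A280 is near 0.6, and confirm ATP-dependent unwinding without nuclease activity on your gels. If the ratio is near 1 or you see unwinding without added ATP, dialyse further and retest, since co-purified nucleotide might let the reaction start in the syringe.
3. Load one syringe with 40 nM DNA and 200 nM Pif1 in 25 mM HEPES pH 7.5, 50 mM NaCl, 5 mM MgCl2 and 1 mM DTT, preincubated for 5 minutes at 25 °C.
4. Load the other with matching buffer, 4 mM MgATP and 10 µM dT50 as a protein trap. Concentrations halve on mixing.
5. On day one, run no ATP, no protein, and trap premixed with DNA before adding Pif1, which should all stay flat. Use the Cy3 strand alone to calibrate complete unwinding.

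Average five or more shots and fit a sequential-step model. The extra lag with length gives the rate, and the amplitude drop gives rough processivity. Pif1 is poorly processive, so if amplitudes are tiny, raise the protein concentration or lower the salt. Cheap unlabelled tracking strands let you add more lengths by gel.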